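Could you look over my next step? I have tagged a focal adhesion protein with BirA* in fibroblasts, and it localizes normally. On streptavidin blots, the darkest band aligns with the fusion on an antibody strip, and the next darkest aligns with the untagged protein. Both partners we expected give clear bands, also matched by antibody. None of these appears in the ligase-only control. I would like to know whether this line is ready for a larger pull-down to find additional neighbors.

Most people would take the strong fusion band and labeled partners as a successful pilot and scale up, and that is right here. Extra work is needed when a bait or expected partner is present but barely labeled, since poor biotin acceptance can hide a close neighbor. Your bait and both partners label clearly, so there is no reason to move the ligase onto them. Expand the line, perform replicate streptavidin captures alongside ligase-only controls, and identify the enriched proteins by mass spectrometry. Describe them as candidate neighbors.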